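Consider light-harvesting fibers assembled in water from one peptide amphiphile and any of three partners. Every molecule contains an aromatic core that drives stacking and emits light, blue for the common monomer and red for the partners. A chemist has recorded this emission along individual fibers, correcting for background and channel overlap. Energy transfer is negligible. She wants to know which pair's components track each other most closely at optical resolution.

Each intensity is proportional to local monomer abundance. Subtracting profile means therefore gives b = αδA and r = βδB, where δA and δB are abundance fluctuations and α and β are brightnesses. In C = Σbr/√(Σb² × Σr²), brightness cancels, leaving the abundance correlation, apart from noise.

Added Cy3 and Cy5 tags could alter the abundances' arrangement itself, which normalization cannot undo. That would require reversed tags and label-free checks. Here the emitters are the monomers' own cores, so no such perturbation exists. Calculate C per fiber and rank pair means, with uncertainty from independent preparations.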